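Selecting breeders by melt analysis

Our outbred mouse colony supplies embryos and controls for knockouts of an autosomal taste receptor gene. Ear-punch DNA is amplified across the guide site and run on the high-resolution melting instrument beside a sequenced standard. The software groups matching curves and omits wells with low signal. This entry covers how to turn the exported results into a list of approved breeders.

The usual practice is to approve every mouse whose curve matches the standard, but melting describes only the DNA that amplified. A mouse with a deletion covering one primer site melts like wild type and can pass a null allele to your controls.

1. Retest omitted samples at the target, a neighboring exon, and an unlinked locus. Repeated target failure in good DNA may mean that both copies are missing.
2. Map suspected deletions with further amplicons and cDNA sequencing, so that you can place a dosage assay inside the gap.
3. Measure target copy number in every proposed breeder, even if no wells failed, because carriers can be common while homozygotes are rare. Use digital PCR against a single-copy autosomal reference, validated on known genotypes. Require normal sequence and a ratio near 1, since 0.5 indicates a carrier.
4. Breed single pairs and recheck offspring dosage and taste responses, so that any mistake stays within one family.
5. Confirm two copies and two edit-carrying parents for apparent knockout homozygotes, because an edit opposite a deletion melts like two edited copies.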